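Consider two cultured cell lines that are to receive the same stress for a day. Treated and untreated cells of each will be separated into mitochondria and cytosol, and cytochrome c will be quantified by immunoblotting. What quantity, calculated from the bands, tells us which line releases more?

Released protein either stays in the cytosol or goes elsewhere. Ignoring turnover:

cytosolic gain = mitochondrial loss − protein leaving the cell.

The last term can differ between lines, so gain need not rank release. After 24 hours of soluble amyloid β, wild-type N13 microglia lose about a third more than a P2X7-low variant but retain slightly less in their cytosol. Microvesicle export is probable, and injury is another possibility.

Other lines may or may not behave so. Unless gain matches loss in both of yours, compare mitochondrial loss, trying 100 × (1 − treated/untreated) normalised to a marker that treatment leaves unchanged.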